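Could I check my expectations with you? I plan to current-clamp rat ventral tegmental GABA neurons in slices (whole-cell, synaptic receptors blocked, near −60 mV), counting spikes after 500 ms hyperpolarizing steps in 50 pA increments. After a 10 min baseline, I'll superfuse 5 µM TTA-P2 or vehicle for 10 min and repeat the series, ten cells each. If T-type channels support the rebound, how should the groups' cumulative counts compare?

Hyperpolarization from −60 mV removes T-type channel inactivation, so release can produce a low-threshold calcium depolarization that triggers spikes. TTA-P2 at 5 µM should block most of this current while largely sparing sodium and high-voltage-activated calcium channels. The question is whether anything else could produce or hide the expected loss of spikes.

Because the steps fix current, a change in input resistance would alter the voltage reached. For an illustrative 400 MΩ cell, a 10% change shifts a 100 pA response by about 4 mV, which could matter near rebound threshold. However, the larger steps should reach voltages where recovery from inactivation is close to saturation, so erasing rebound across the series would take a large fall in resistance. Blocking the small resting T-type current should change resistance only modestly, and the recorded voltage traces will show whether comparable depths were reached.

The pipette solution also dialyses the cell, which can weaken rebound over twenty minutes. T-type currents are relatively resistant to rundown, and the vehicle group experiences the same dialysis. That group also covers the solvent, provided its concentration is matched, typically at 0.1% DMSO or less. Finally, tubing and tissue can take up a lipophilic blocker, but 5 µM is far above its half-blocking concentration, so even substantial loss should leave strong block. Rinsing the lines and using a fresh slice after each exposure prevents carryover.

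If T-type channels support the rebound, cumulative counts should therefore fall markedly from baseline with TTA-P2 and stay near baseline with vehicle. With the pre-step voltage kept near −60 mV, the drug group's cumulative curve should be flatter and end lower. Some spikes may survive through HCN current or spontaneous firing, so complete abolition is not required.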